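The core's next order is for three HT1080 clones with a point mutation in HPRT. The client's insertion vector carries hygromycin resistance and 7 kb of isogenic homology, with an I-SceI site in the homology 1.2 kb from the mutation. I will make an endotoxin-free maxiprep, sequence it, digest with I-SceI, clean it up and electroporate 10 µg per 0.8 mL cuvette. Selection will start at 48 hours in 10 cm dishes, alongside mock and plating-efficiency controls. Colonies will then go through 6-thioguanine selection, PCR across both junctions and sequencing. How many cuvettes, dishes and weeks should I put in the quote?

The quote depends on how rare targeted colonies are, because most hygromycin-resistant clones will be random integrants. Which untested step could make a guessed yield badly wrong? One candidate is digesting the vector beforehand, since the same site could be cut after delivery. Principles alone would not pick the better method. Measurements in this line suggest that pre-cutting tends to reduce resistant colonies about threefold and may yield no targeted clones, while circular donor with I-SceI expressed in the cell gives roughly one targeted clone per thousand colonies. The evidence is thin and the cause unsettled, but extra cuvettes of digested DNA are poor insurance.

I will quote for 10 µg of circular donor plus 13 µg of I-SceI plasmid per cuvette. Six candidates with the mutation, if half retain it, require about 12,000 colonies, or 120 dishes at a hundred each. Guessing 2,000 colonies per cuvette makes that six cuvettes, with controls extra. I will allow twelve weeks, preceded by a four-week pilot of both methods through hygromycin and thioguanine, and keep the price and delivery provisional until it is scored.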